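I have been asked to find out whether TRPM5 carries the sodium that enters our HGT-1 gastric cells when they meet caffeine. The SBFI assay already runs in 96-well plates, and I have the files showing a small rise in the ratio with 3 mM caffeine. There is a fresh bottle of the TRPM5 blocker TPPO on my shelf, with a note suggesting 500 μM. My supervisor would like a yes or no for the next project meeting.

That bottle cannot give me a no. In these cells, 500 μM TPPO alone lifts the SBFI signal about as much as caffeine does, so together they give roughly double, even though silencing TRPM5 removes most of caffeine's effect. I could end up dismissing a channel that matters. Nicotine is no escape, since it lowers resting sodium, and 9-phenanthrol, should we move on to TRPM4, overlaps SBFI's spectrum.

So knockdown comes first. I will silence TRPM5 beside mock and non-targeting controls and look for 40–70% less transcript by qPCR. Every group gets vehicle and caffeine, in six wells each across at least four independent experiments. From the 340/380 ratios at 30 minutes, response is R(caffeine)/R(vehicle) − 1, and inhibition is 1 − response(knockdown)/response(control). A reproducible drop supports involvement.

Lower TPPO doses might behave, as the evidence covers only one dose in one line. I will titrate it alone. If a dose leaves the baseline still, I can compare combination minus TPPO with caffeine minus vehicle. Otherwise, my answer rests on knockdown.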